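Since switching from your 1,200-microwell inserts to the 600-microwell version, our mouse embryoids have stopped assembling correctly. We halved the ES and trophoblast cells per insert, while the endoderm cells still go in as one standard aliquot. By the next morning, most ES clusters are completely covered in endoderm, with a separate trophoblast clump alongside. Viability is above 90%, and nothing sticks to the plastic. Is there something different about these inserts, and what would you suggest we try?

The likeliest cause is the endoderm dose. Halving the ES and trophoblast cells kept their numbers per microwell constant, but the unchanged aliquot gives each microwell twice as much endoderm. XEN endoderm binds ES cells more strongly than trophoblast does, so it needs to be scarce early on. About five cells per microwell leave room for trophoblast to attach, while ten can coat the ES cluster and shut it out. This may not hold in every lab, so check it with your lines.

Count the endoderm cells and add half your previous number per insert, keeping the medium and timing the same. I'd run full, half and quarter aliquots side by side, with a 1,200-microwell control if you have one left. Photograph a few fields after settling to check loading, then score ES and trophoblast contact the next morning. Partial endoderm coverage is normal then, but should surround both compartments by day 3. Rescue at half would confirm the explanation. Start with fresh cells, as sorting largely ends within a day and coated clusters are unlikely to recover.

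If wrapping persists, let the ES and trophoblast cells aggregate for about four to six hours first, then add the reduced endoderm dose gently down the wall to avoid dislodging them.

The inserts would only be my suspect if matched numbers still fail while the old format works. Compare microwell width and base shape, since a wider or flatter base lets clumps sit apart. Spinning at about 100 g for three minutes, if your insert allows it, helps bring them together. For future format changes, write all three doses as cells per microwell.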